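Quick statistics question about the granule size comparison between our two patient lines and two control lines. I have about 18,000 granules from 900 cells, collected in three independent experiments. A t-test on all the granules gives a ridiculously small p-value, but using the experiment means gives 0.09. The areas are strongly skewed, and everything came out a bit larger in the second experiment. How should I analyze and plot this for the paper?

Use the experiment-level summaries, but account for experiment as a block. The pooled t-test is invalid because granules aren't independent, while your 0.09, if unpaired, counts the shift in experiment two as noise.

1. Log-transform the areas, average within each cell, then average the cells for each line in each experiment. That gives twelve values.
2. Fit a mixed model to those values. In R with lmerTest, use `lmer(mean_log_area ~ group + experiment + (1|line))`, with experiment as a factor and Kenward-Roger degrees of freedom. Keep experiment two, since the model absorbs a shared proportional shift.
3. Exponentiate the group difference and report the patient/control ratio with its 95% confidence interval and exact p-value.
4. Make a SuperPlot with one column per line on a log axis. Show cells as faint dots and experiment means as large symbols, colored and connected by experiment. List donor, experiment and cell numbers in the legend.

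With two donors per group, even a real effect may miss significance. If the fit is singular, use a two-way ANOVA on line and experiment with a patient versus control contrast, stating that the conclusion applies only to these four lines.

Both patient lines differing from both controls in every experiment would be persuasive. For a general disease claim, more donors will help far more than more cells.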